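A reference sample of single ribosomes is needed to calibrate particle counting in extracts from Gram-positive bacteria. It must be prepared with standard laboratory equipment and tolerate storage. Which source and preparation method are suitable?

I would use 70S ribosomes from a Bacillus subtilis 168 hpf (yvyD) deletion strain, which is safe, easy to grow and cannot form the 100S dimers that distort counts.

1. Grow one liter in LB at 37 °C to an OD600 of about 0.5. Cool without antibiotics to allow polysome runoff.
2. Lyse by sonication or French press in cold 20 mM HEPES pH 7.5, 100 mM ammonium chloride, 10 mM magnesium acetate and 2 mM DTT, with RNase-free DNase. Clarify at 30,000 g for 30 minutes.
3. Pellet through 1.1 M sucrose in the same buffer at 100,000 g for 16 hours.
4. Resuspend, separate on a 10 to 40% sucrose gradient (about 70,000 g for 15 hours) and collect the center of the 70S peak.
5. Remove sucrose with a desalting column and measure absorbance. An A260 of 1 corresponds to about 24 nM, or 14 trillion particles per mL.
6. Flash freeze single-use aliquots at 1 µM or more and store at −80 °C, where they should last at least a year.

Check a thawed aliquot for subunits and pairs by gradient or negative stain, and spike a dilution series into your extract to measure counting efficiency.

Without the mutant or an ultracentrifuge, buy E. coli 70S ribosomes, which suit counting by size or shape. Wild-type B. subtilis is less dependable, since even an exponential-phase 70S fraction may yield dimers, probably because ribosomes carrying Hpf pair up after the gradient. If you must use it, harvest at OD600 0.3 and count singles and pairs in a thawed aliquot, scoring each pair as two ribosomes.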